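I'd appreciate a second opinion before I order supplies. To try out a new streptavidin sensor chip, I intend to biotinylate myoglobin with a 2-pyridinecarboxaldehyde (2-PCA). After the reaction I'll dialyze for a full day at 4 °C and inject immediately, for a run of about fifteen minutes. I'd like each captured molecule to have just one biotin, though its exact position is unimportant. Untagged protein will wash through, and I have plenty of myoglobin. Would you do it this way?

Yes, I would. Trouble with 2-PCAs arises when a protein picks up additional labels and holds them through cleanup. The lysine-free cytochrome CjX183-D does exactly that, so a supposedly uniform preparation contains a sizable doubly labeled population. Your protein is myoglobin, which gives up its additional labels during dialysis, and your schedule already includes that step.

Mix 50 µM myoglobin with 100 equivalents of the reagent at pH 7.5, and leave it for 23 hours at 37 °C. Follow with your 24 hours of cold dialysis. Expect a 2-PCA to label around half of myoglobin, with some label lost during cleanup. That modest yield costs you little, since you have protein to spare and the chip selects the biotinylated molecules.

How well myoglobin retains its label over days depends strongly on which 2-PCA is attached, but an immediate fifteen-minute run does not call for that kind of lifetime. Order the reagent, make the conjugate as you describe and inject it fresh from dialysis.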